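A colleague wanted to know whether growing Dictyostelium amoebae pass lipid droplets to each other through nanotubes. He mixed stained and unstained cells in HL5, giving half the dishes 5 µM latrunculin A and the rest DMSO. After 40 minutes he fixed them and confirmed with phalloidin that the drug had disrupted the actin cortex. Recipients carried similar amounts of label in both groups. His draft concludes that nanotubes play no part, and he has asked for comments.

Repeat the control with 50 µM cytochalasin D in place of latrunculin A. Dictyostelium still makes nanotubes at the dose you used, so both groups may have had a route for droplets. Changing to latrunculin B would not help, because 10 µM increases tubes some 25-fold. They may rely on microtubules, which means that a disrupted cortex cannot establish their absence.

Leave out fixation as well, since it breaks tubes. Keep your 40-minute exposure, work at 22 °C, and take live stacks at 0.2–0.5 µm intervals in the drug. Alongside vehicle and cytochalasin D, run 10 µM latrunculin B with and without cytochalasin D, equalizing DMSO throughout. You should see many elevated connections with latrunculin alone and virtually none wherever cytochalasin is present. This check matters because the recommendation rests on little evidence, particularly for latrunculin A.

If it passes, report vehicle minus cytochalasin D as cytochalasin-sensitive droplet transfer. Reduced engulfment or crawling could contribute to that figure, so look for droplets moving through tubes before rewriting your conclusion.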